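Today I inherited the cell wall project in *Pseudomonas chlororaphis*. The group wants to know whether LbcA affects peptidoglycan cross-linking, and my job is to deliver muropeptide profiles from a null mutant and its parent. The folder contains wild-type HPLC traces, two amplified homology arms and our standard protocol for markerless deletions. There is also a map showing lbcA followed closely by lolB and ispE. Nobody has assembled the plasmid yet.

The profiles depend on getting a viable mutant, so I should think about the neighbors first. LolB places lipoproteins in the outer membrane, and ispE, also called ipk, is needed for isoprenoid synthesis. I have to treat both as essential.

My habit would be to delete in frame and assume they are safe. But the frame only protects translation. If the stretch I remove contains their promoter or stabilizes their RNA, the mutants could die and I would spend weeks picking revertants.

What is known in relatives? The same arrangement occurs in *P. aeruginosa*, where the workable allele is a gentamicin cassette running with the operon, and in-frame deletion has not been recoverable. That is one qualitative precedent. I am inferring that it transfers, and that the cassette promoter explains it. It is still a better guide than our preference for clean alleles.

I will therefore put aacC1, with its promoter, between the existing arms so that it reads into lolB. I need to inspect the donor fragment for a trailing terminator, and I cannot use an omega cassette. I will also check that the downstream arm retains lolB's ribosome-binding site, start codon and any overlap.

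After integration, I will counterselect with gentamicin in the plates to kill cells that return to wild type. Single crossovers could still slip through, so I want PCR evidence that neither backbone nor intact lbcA remains. The stock record will say that the marker must stay, since the strain may live off its promoter. If I get nothing, I will provide lolB and ispE at another site before suggesting that lbcA is essential.

Before running the HPLC, I will compare both downstream transcripts with the parent. The cassette could push them either way, and either gene could affect the wall. I will profile the parent, the mutant and the mutant carrying only lbcA in trans. I can credit a cross-linking change to LbcA only if that third strain reverses it.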